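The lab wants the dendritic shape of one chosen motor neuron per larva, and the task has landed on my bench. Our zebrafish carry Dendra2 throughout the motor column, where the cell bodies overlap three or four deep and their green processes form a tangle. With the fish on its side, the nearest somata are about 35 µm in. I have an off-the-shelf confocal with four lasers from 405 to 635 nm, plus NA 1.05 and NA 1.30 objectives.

I need conversion thinner than a soma, and 405 nm would light up overlapping neurons too. Primed conversion should give roughly 4–8 µm on this microscope as it stands, provided I pick the NA 1.30 lens. The other would spread it beyond one cell. I'll apply 2 µW of 473 nm and 1 mW of 635 nm together inside the soma, at about 2 µs per pixel, until red appears. Since my thickness estimate rests on gels, I'll check orthogonal views, then allow 2–4 hours for the dendrites to fill.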